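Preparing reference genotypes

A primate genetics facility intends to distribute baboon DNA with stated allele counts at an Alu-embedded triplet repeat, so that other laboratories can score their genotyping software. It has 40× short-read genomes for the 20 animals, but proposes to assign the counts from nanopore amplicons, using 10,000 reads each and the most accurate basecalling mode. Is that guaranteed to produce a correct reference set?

No. More reads reduce random error, but a systematic miscount persists in the consensus. Nor does the name of a basecalling mode settle the matter. At a hexamer repeat read with older chemistry, super-accuracy calls can run about two units above fast calls, which agree better with fragment analysis. Whether anything similar happens at this triplet or with newer chemistry is not established.

Simply falling back on the genomes is unsafe as well. At the comparable human FXN repeat, short-read callers can give wrong lengths for longer normal alleles or overlook them entirely. In baboons that is a possibility to test, since a faulty reference would penalize software for correct answers.

With only 20 animals, the facility can size them all by calibrated capillary analysis, apparent homozygotes included. It should compare the sequencing calls over matching repeat boundaries, recording lost alleles and the direction and size of errors. A constant offset can be corrected and then confirmed in fresh samples.

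If short reads prove precise enough, they can stay. Otherwise, the facility should sequence amplicons from every animal under one basecalling model and release the counts only after they pass the capillary check.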